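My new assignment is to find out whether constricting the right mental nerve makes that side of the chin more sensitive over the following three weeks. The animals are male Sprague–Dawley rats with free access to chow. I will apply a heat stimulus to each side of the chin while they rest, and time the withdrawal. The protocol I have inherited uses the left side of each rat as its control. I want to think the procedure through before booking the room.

Chin testing after this operation does have a known trap. When fasted rats are tested with von Frey filaments while eating from the tester's fingers, the uninjured side's threshold rises and the injured side's stays stable. The resulting gap looks like hypersensitivity although the injured side has not moved.

My rats, however, are fed and resting, and my stimulus is heat. Under those conditions the uninjured side remains a usable control after constriction. That holds however the mechanical drift is eventually explained, so the inherited design is right. The need for heavier filaments has no bearing on a withdrawal time either.

I can therefore run it in the ordinary way.

1. I will accustom the rats to the room, the enclosure and my handling until they rest quietly.
2. I will keep the heat setting and the usual protective cutoff the same for both sides and all sessions.
3. I will have the animals coded so that I score them without seeing the surgical records.
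4. On each scheduled day, I will let the rat settle, apply the heat to one side of the chin and record the time to withdrawal. If it has not moved by the cutoff, I will stop and record that value.
5. I will alternate sides, balance which goes first, and let the skin cool between trials.
6. I will average the trials for each side, giving one pair of latencies per rat per day.
7. I will subtract the left latency from the right and analyse those paired differences over time, with the rat as the experimental unit.

A reliably shorter latency on the right will mean heat hypersensitivity on the injured side, and I will report the difference with its confidence interval. I am booking the room for the protocol as written, with the left side as each rat's control.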